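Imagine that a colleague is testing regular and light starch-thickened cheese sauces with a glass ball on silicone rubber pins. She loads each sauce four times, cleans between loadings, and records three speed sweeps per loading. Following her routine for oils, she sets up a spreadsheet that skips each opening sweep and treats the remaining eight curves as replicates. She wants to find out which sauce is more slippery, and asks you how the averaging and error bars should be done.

Her spreadsheet needs two changes. The more important is to restore the opening sweeps. In certain thickened mayonnaises, friction falls as one loading is swept again, and proportionally further in the reduced-fat version, so skipping sweep one can make distinct products look almost alike. Cheese sauce may not behave that way, but her layout would hide it if it did.

The other change is to the count. Sweeps of one portion share a history, so she has four replicate loadings per sauce, however many curves she records.

She should make a sheet for each sweep number, with speeds in rows and the four loadings in columns. Each row then gives a mean and a standard deviation for that sauce. Regular is compared with light on sweep one, then on sweep two, then on sweep three.

Next she should plot the individual values in loading order. A drop seen only on new pins suggests conditioning, and preconditioning them is the first thing to try. Sweeps that agree within scatter for both sauces can be averaged into one curve per loading. If each refill brings the drop back, she should present three comparisons, including the first.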